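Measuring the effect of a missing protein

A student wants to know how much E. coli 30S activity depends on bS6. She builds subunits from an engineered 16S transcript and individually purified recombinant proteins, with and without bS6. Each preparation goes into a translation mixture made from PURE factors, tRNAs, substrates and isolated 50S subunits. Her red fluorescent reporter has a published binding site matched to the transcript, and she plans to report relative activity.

Compare the two preparations directly at equal rRNA input. Follow replicates for four hours at 37 °C, subtract a blank lacking 16S, and divide the output without bS6 by the output with it.

Published orthogonal sites need screening for leak when native 30S subunits share the reaction and could supply part of the fluorescence. This recipe contains none, so the existing reporter serves and the ratio means what it appears to mean. Because experience with such sites differs among laboratories, verify that the complete particles read well above the blank.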